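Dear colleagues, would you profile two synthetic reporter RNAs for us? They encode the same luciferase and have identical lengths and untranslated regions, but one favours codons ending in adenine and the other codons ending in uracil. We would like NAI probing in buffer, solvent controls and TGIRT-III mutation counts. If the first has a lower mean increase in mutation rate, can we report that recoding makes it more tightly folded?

We can run them, but your intervention changes the very material that generates the signal. Whenever that happens, a shift in the reading has two possible sources: the property of interest may have changed, or the replacement material may simply report less well.

Your recoding exchanges many uracils for adenines. Should adenine report more faintly, the first RNA would score lower with no extra pairing, and you might wrongly credit folding for any difference in expression.

We would provisionally expect that bias. Adenine is among the best responders in other SHAPE methods, but can be the poorest when NAI is combined with TGIRT-III. The cause is unresolved, and evidence from one Arabidopsis protocol may not carry over to RNA probed in buffer.

Please therefore include a ribosomal RNA of known structure, treated identically, so that we can compare the four bases at accessible, unpaired sites. We will also compare your reporters using only the cytosine, guanine and uracil positions that they share. Report tighter folding only if the lower signal persists at those positions across replicates.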